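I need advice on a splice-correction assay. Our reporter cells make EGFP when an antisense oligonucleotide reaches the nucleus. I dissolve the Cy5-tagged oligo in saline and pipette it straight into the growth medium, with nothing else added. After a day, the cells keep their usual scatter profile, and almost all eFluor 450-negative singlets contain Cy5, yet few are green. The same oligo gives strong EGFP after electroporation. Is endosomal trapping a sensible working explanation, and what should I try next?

Yes, trapping is the sensible reading. Uptake without expression needs a second look when lipid nanoparticles injure cells, lowering their forward scatter while leaving some unstained by eFluor 450. You added bare oligo and scatter stayed normal, so your ordinary live gate is appropriate. Free oligonucleotides generally leave endosomes inefficiently, and electroporation shows that yours works once inside. Image Cy5 with a lysosomal marker to confirm where it accumulates, then run a concentration series over several days, including a scrambled control, to see whether EGFP builds up.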